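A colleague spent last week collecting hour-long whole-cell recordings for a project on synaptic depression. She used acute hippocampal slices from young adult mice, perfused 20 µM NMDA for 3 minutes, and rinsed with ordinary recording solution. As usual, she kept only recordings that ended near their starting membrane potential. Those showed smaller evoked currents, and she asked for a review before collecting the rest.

Look at the rejected recordings first. Even this brief exposure can leave neurons permanently depolarized when followed only by rinsing, so her quality filter may favor the hardiest cells.

She should actively stop receptor activation by following NMDA immediately with 5 minutes of 100 µM APV, and only then rinse. Her recording solution should contain 1.3 mM Mg²⁺ and 1 mM ascorbate. Because the antagonist comes after induction, it blocks leftover NMDA while allowing lasting depression. Each ingredient's separate benefit is unmeasured, so she should report unrecovered cells for both treated slices and APV-only controls.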